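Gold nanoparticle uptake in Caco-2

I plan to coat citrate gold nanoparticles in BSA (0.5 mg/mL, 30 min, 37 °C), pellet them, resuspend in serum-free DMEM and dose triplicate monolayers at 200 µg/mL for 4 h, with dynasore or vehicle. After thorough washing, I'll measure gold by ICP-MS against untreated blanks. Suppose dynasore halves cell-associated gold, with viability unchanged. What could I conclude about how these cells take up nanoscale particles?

My first question is whether the cells would actually meet nanoscale particles, since bare citrate gold aggregates in DMEM. Here, though, albumin goes on first. Assuming 20 nm particles, I estimate that 200 µg of gold needs roughly 10 µg of BSA for coverage, so 0.5 mg/mL is ample. That layer should survive pelleting and keep them dispersed, and serious aggregation would show as a shift from red towards blue.

Next I wonder about surface-bound gold, which ICP-MS also counts. Some will survive washing, but a similar background in both groups would make the inhibition of uptake look smaller. To explain the result away, dynasore would have to remove half the total signal by changing adhesion, which seems less likely than blocking internalisation.

I also know that dynasore affects membrane cholesterol and actin as well as dynamin. That limits how precisely I can name the pathway, although it still points towards endocytosis.

I would conclude that roughly half of the four-hour accumulation of these BSA-coated particles is dynasore-sensitive, consistent with a substantial contribution from dynamin-dependent endocytosis under serum-free conditions. That does not distinguish clathrin-mediated uptake from other dynamin-dependent routes, and the remainder could reflect surface binding, incomplete inhibition or other pathways.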